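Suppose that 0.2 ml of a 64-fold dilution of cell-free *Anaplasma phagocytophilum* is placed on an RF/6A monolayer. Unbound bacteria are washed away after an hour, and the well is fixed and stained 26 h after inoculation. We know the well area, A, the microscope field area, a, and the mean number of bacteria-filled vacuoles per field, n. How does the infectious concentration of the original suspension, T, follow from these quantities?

Each infectious unit founds one vacuole, and vacuoles do not fuse, so a field initially holds N = T × (0.2/64) × (a/A).

From about 18 h, vacuoles release progeny, giving n = N − emptied vacuoles + secondary vacuoles. Both new terms are unknown. Expect n near N/4, though too loosely for correction.

Release needs bacterial protein synthesis, so inhibiting it removes both terms. Repeat the infection, keep 105 µM chloramphenicol present from 16 h, and fix at 24 to 26 h. Now n = N, and T = n × (A/a) × 64/0.2 units/ml.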